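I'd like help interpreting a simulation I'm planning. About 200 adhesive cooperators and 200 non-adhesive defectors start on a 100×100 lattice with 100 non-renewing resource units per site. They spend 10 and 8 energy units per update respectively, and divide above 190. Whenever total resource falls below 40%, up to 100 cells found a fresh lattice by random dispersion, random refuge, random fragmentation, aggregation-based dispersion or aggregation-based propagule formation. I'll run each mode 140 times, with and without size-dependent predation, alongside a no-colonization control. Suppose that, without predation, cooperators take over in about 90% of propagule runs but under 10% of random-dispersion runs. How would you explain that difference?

Your model has two rounds of competition. Within a lattice, defectors spend 8 units per update against the cooperators' 10, so at equal intake they reach the division threshold sooner and gain ground. At colonization, at most 100 cells continue, and the rule for choosing them determines whether adhesion repays its cost.

Random dispersion ignores adhesion. On average, the founders simply reflect the population that defectors have been overtaking, and scattering them breaks up any clusters. The defector advantage therefore compounds over successive lattices. The occasional cooperator victory is plausibly drift through the small founding population.

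Aggregation-based propagule formation makes belonging to a cluster the route to the next lattice. Adhesive cells are overrepresented in clusters, so each transfer enriches cooperators and places them together, ready to form the next aggregates. A takeover rate of 90% means that this enrichment usually outweighs their losses during growth. Predation is unnecessary because colonization itself rewards adhesion. With 140 runs per mode, a gap this large is far beyond sampling noise.

Your other modes will show which part of the rule contributes most. If aggregation-based dispersion also favours cooperators, choosing founders from aggregates is sufficient. If random fragmentation does, transferring neighbours together is sufficient, and if only propagules work, both are probably needed. Plotting cooperator frequency just before and after each transfer should reveal a sawtooth in propagule runs, falling during growth and jumping at founding.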